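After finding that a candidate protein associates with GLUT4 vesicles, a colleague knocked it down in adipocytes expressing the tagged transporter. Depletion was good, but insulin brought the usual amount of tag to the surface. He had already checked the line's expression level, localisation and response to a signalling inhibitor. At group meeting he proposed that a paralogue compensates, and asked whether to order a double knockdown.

The double knockdown is premature. His checks establish that the tag follows insulin signalling, but such a reporter can remain nearly blind to depletions that alter endogenous GLUT4. His most useful next experiment is the same single knockdown in parental cells, read with a validated antibody to extracellular GLUT4. Measuring the native protein within the reporter line would leave the extra transporter in place.

To keep using the line, he should silence roughly ten recognised regulators in both backgrounds and verify matching depletion. He should also stain surface transferrin receptor, an endogenous cargo that shows whether the two backgrounds respond alike. For each cargo and insulin dose, he should express signals relative to non-targeting controls and fit a line, with parental responses on the horizontal axis.

A usable reporter gives a slope close to one and no more scatter than replicates explain. Agreement for the receptor alone points to the reporter, while agreement for neither calls for checking transfection and noise. How widespread the problem is remains unknown, since the evidence comes from one line. For now, he can report only that tagged GLUT4 was unaffected.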